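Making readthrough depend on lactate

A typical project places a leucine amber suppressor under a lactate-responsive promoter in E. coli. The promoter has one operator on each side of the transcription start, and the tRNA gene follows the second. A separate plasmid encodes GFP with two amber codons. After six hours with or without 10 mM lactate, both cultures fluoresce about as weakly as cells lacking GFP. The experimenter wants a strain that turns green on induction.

The second operator is transcribed onto the tRNA's 5′ end, where it can eliminate suppression. Although RNase P trims natural leaders, relying on it here can fail completely.

Retain the operator for repression and insert a hammerhead ribozyme behind it. Make the ribozyme's 5′ arm complementary to the tRNA's opening bases, and join ribozyme to tRNA without a scar, so cleavage exposes the mature first nucleotide.

This remedy has not been established broadly. Confirm that induced fluorescence returns with an active ribozyme but not a catalytically dead one. Substituting a natural tRNA leader is untested.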